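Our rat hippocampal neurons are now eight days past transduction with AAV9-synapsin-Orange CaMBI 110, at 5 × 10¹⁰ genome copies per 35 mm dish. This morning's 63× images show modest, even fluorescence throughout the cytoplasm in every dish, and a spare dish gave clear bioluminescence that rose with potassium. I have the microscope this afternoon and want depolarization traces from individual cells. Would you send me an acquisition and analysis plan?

Go ahead this afternoon. Late recording causes trouble when this sensor is overexpressed and clumps into fluorescent puncta, which can leave heavily transduced neurons dim and unresponsive by day 5. Your lightly transduced cells are evenly filled today, and the spare dish responds, so there is no reason to start again.

1. Set up a high-aperture 40× objective with no emission filter, and take 2-second exposures at 2×2 binning.
2. Add furimazine to 100 µM and collect enough resting frames to define the downward drift from substrate consumption.
3. Bring potassium to about 30 mM, keeping the whole recording short.
4. Outline each cell body and subtract background to get L(t).
5. Fit the resting frames with B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the starting level, k the decay rate and P the plateau.
6. Plot L(t)/B(t) − 1 for each neuron.

Expect modest increases, since the sensor's entire range may be only about threefold. A calcium-insensitive luciferase control should barely move with the same potassium addition.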